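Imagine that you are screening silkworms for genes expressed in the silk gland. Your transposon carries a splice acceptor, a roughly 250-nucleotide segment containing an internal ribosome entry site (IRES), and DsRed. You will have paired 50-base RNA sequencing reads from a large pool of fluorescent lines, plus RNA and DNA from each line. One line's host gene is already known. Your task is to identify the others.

**1. Why might searching only for the designed junction fall short, and where should you anchor instead?**

Fluorescence does not prove that the designed acceptor is used. An IRES trap can splice at a cryptic acceptor just before the reporter, losing the IRES and the sequence you would search for. Whether this occurs in silkworms is unknown. Anchor within the DsRed coding sequence, which is present either way.

**2. How can the known line guide your primer choice?**

Scan the cassette for acceptor motifs to flag competitors, then find out which is used by RT-PCR from the upstream host exon into DsRed. Run a control without reverse transcriptase and sequence all products. Finding only the designed junction means that IRES primers suit that line. Finding a downstream junction means that primers should stay in DsRed. If you find both, quantify them separately, since the shorter one amplifies more readily.

**3. How do you identify the remaining hosts?**

Choose a tag covering at least the first 14 bases of DsRed and verify that it is absent from the silkworm genome. Collect exact matches in either orientation, requiring the tag to point toward a mate with at least 47 bases matching the reporter. Walk upstream until the read stops matching the cassette, trim the cassette portion, and map any host segment of 15 bases or more. Expect this to resolve only around one event in ten in a large pool. These reads cannot stretch back to the designed acceptor, so give that junction its own search.

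For unresolved lines, begin with 5' RACE using antisense primers that all lie in DsRed, and sequence even the products that look too short. Compare each junction with host splice donors, allowing for insertions inside exons. Finish by confirming each insertion's position and orientation with genomic flanking PCR.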